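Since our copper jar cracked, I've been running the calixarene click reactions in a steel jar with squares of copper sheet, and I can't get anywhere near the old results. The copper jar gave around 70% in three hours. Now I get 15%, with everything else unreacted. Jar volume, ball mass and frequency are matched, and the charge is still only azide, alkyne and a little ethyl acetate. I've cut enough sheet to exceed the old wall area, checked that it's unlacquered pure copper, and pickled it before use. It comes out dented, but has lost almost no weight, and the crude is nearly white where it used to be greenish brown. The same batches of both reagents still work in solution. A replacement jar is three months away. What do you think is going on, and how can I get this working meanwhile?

Most likely you're no longer getting enough active copper into the mixture. The old jar was continually scoured, shedding fines that oxidised to the active catalyst and coloured your crude. Loose sheet tends to bend, stack or travel with the balls, so it dents without wearing. The white crude and unchanged weight both fit, and more sheet is unlikely to help.

First try adding one equivalent of sodium ascorbate per azide group. Even with metallic copper it can speed things up considerably, possibly by releasing copper(I) from surface oxide and keeping it reduced. Sheet may not respond as mesh can, so compare with your 15% at three hours and look for etching. Keep milling while conversion rises, as bulky substrates may need six to eight hours.

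If that falls short, replace the sheet with fine copper powder, starting at one equivalent per azide group with your original charge. Check it hourly for at least three hours, and go to three equivalents if it's slow. Skip the pickling here, since surface oxide helps supply copper(I). If powder alone is sluggish, add ascorbate or 5 to 10 mol% of copper(I) oxide.

The other possibility is that all that sheet cushions the impacts and traps material where it never gets mixed. Switching to powder fixes that too. To tell the two apart, run one charge with powder alone and one with powder plus your sheet. If both recover, copper supply was the problem, whereas if only the first does, the sheet is also hampering the milling. If neither does, look for caking at the jar ends, scrape down between intervals and check that the seal is holding in your ethyl acetate.

The fallback is milling with 10 mol% copper(II) acetate and 20 to 30 mol% sodium ascorbate per azide, which doesn't depend on wear. Your solution conditions can supply any urgent material meanwhile.

For workup, dissolve the crude in dichloromethane or chloroform, filter through Celite and wash with aqueous EDTA until the washes are colourless, because triazolyl calixarenes can hold on to copper. If you recorded the old jar's weight over time, its loss per run is a useful guide to the minimum dose. Weighed powder may prove reproducible enough that you keep using it after the new jar arrives.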